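Evolutionary biologists use statistical models to ask whether two species once interbred. With a faint signal and one sequence per species, several small analyses can concur, only for a larger one to contradict them. The reason may lie partly in sequences that blend an individual's two parental copies.

Vaccine researchers compare how well rabbit antibodies block parasite growth. Repeat measurements on stored serum can be reassuringly close, while a new batch of rabbits given the same vaccine yields a different potency. The cause is unknown.

The mechanisms need not be related. In both fields, the reassuring repeats all keep something that a truly fresh attempt would change.

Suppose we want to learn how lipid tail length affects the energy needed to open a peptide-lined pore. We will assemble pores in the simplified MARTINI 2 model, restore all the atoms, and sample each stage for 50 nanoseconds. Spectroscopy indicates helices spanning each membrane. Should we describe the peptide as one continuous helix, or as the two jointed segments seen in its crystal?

That description will be built into every run, much as a species list or a batch of rabbits is built into every repeat. Either option could give small error bars, so those cannot decide between them.

What decides is knowledge of this particular system. A joint in the simplified model can let peptides lodge in the pore as U shapes, which persist after the atoms are restored. They prop it open poorly, raising the calculated energy by tens of kilojoules per mole even though the calculation looks finished. If trapping differs between membranes, it could pass for an effect of tail length.

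Choose the continuous helix, since it matches the spectroscopy and can still bend in the detailed simulation. Laboratories have had mixed results, so count U-shaped and spanning peptides in every membrane, before and after restoring the atoms. If the budget allows, run the jointed version too and publish it separately.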